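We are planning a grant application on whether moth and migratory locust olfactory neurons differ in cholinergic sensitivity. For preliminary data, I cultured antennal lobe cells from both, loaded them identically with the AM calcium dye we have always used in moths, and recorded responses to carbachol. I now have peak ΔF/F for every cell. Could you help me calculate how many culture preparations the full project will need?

The usual calculation takes your preliminary difference and variance at face value, but both could reflect dye handling. Cultured locust neurons rapidly compartmentalize and eject several AM indicators, which can masquerade as lower sensitivity. More preparations would not remove that bias.

First repeat the pilot with Cal-520 AM, starting at 8 µM for 90 minutes at 30 °C. In both species, confirm strong responses to the receptor-independent ionophore calcimycin at 5 µM, testing some dishes early and others late. Include your moth dye, because evidence on individual indicators is thin. Then estimate sample size from the validated recordings.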